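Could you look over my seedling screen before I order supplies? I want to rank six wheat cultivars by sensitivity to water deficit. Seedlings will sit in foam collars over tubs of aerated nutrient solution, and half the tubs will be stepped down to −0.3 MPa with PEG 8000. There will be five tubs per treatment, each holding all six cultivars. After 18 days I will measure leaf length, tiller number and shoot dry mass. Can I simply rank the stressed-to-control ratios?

Yes, those ratios suit your design. I would hesitate if you were withholding water from soil, because moderate drying can roughly triple the penetration resistance of potted loamy sand. Resistance of that size stunts wheat even with plenty of water and nitrate, so a small plant in a dry pot has more than one possible explanation.

Your roots will hang in aerated liquid in both treatments. Nothing can harden around them, and you need no penetrometer readings or mechanical controls.

Use the same nutrient recipe in every tub, renew the solutions on one schedule, and keep the air running throughout. Check the water potential of the PEG solution regularly, and replace lost water so that it stays on target. Randomize both the tubs and the cultivar positions within them.

For each cultivar and trait, divide the PEG mean by the control mean. Test the cultivar-by-treatment interaction, remembering that the tub is the unit that receives the treatment. Then report the ranking as sensitivity to PEG-imposed water deficit, as you intended.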